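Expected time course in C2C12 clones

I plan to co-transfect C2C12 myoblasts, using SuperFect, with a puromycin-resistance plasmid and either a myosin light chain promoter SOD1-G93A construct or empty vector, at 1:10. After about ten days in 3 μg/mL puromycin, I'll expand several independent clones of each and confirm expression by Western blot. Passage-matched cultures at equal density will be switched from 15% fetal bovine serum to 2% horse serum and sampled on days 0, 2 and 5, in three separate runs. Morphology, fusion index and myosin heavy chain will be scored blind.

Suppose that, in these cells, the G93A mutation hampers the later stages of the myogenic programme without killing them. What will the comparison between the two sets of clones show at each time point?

Let's begin with when the transgene acts. A myosin light chain promoter is weak in proliferating myoblasts and becomes active during differentiation. We therefore expect mutant SOD1 to build up after the serum switch, in time to affect the later programme. We should confirm expression in differentiated cultures, since a good clone may look negative in growth medium.

Stable cloning assumes that cells keep their character through selection. C2C12 subclones vary in their ability to fuse, and crowding during expansion can reduce it. That could mislead us with one clone per arm, but here several independent clones undergo the same selection, with passage and density matched. Poor differentiators would have to fall mostly in one arm, so we expect scatter around the effect rather than a false pattern.

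Could the cassette or extra SOD1 itself hamper fusion? Both arms experience transfection, integration and puromycin, but only one makes extra protein. Additional dismutase could shift redox signalling, though it would have to promote differentiation strongly to cancel the defect we have supposed, and we have little reason to expect that. Expression-matched wild-type SOD1 clones would be needed to prove that a defect is specific to G93A, but their absence doesn't alter this prediction.

On day 0, we should see similar mononucleated myoblasts in both sets, with fusion near zero and little or no myosin heavy chain. On day 2, both should be aligning and beginning to express myosin heavy chain, with at most a modest lag in the G93A clones. By day 5, controls should have long, multinucleated myotubes, while the G93A clones have fewer, thinner ones, a lower fusion index and less myosin heavy chain. Total nuclei should remain comparable, with more of them left in unfused cells.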